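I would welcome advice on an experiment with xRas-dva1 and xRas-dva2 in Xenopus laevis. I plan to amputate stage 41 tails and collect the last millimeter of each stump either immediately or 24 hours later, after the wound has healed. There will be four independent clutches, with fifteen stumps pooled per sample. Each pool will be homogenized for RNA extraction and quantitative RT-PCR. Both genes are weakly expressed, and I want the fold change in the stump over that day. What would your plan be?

Your stumps will be homogenized before anything is measured, so the RNA is released whether the wound is open or closed. An ordinary quantitative RT-PCR comparison is the right approach.

These two genes do need special handling in whole-mount in situ hybridization, where conditions that stain a freshly cut notochord can leave it faint the next day. In that setting you would compare healed tails with tails recut after fixation before believing a loss. Your assay does not depend on a probe entering tissue, so it needs no such adjustment.

1. Collect the same length of stump at both times, keeping each clutch's pair of samples identifiable. Freeze or lyse the pieces promptly.
2. Homogenize thoroughly, extract all samples by the same method, treat with DNase, and check RNA quality.
3. Reverse transcribe equal amounts of RNA. Include controls without reverse transcriptase and reactions without template, since contamination matters with scarce targets.
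4. Check each primer pair for a single product, and measure its efficiency with a dilution series.
5. Run technical replicates for both targets and for two reference genes that are stable across your time points.
6. For each sample, calculate ΔCt as the target Ct minus the mean reference Ct. Within each clutch, subtract the immediate ΔCt from the 24-hour ΔCt to get ΔΔCt. With efficiencies near 100%, the fold change is 2^(−ΔΔCt). Otherwise, use the measured efficiencies.
7. Calculate the mean and confidence interval on the ΔΔCt scale, with clutches as your replicates, and then convert to fold change.

Expect both transcripts to rise over that first day. Process the healed and fresh stumps identically, and report the result as the change in the whole stump.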